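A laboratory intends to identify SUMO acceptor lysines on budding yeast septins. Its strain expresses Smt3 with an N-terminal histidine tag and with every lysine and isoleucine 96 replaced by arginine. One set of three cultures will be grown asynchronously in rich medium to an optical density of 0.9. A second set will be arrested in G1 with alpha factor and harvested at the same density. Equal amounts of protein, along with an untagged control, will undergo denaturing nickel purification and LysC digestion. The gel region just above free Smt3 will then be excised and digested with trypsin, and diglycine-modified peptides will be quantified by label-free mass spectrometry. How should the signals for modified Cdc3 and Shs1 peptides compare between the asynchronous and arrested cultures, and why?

The Smt3 is heavily engineered, which raises the question of whether it still conjugates normally. The I96R change lies just before the terminal diglycine but leaves it intact, and yeast tolerate both an N-terminal tag and loss of Smt3's lysines. Those lysines are needed mainly to build SUMO chains, not to attach SUMO to a substrate. Both sets of cultures also carry the same construct, so a modest loss of efficiency would lower both signals without erasing a large cell-cycle difference.

Modified Cdc3 and Shs1 peptides should therefore be much more abundant in the asynchronous cultures, and weak or undetectable after G1 arrest. Septins are SUMOylated by Siz1 on the mother side of the bud neck from shortly before anaphase, and the modification is removed at cytokinesis. An asynchronous culture includes a substantial fraction of budded, mitotic cells, which supply the signal. Alpha factor holds cells unbudded in G1, so although they still contain septins, they lack the mitotic collar on which this modification occurs. The untagged control should give essentially no signal.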